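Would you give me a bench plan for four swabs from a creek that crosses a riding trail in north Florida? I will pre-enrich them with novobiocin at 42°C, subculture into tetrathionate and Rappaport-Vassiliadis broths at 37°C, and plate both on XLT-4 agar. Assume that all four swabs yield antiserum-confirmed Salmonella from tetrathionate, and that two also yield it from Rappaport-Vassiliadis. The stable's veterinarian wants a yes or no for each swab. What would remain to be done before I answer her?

Nothing would remain except the report. Use your ordinary procedure, at biosafety level 2.

1. Place each swab in 100 mL of buffered peptone water containing 40 mg/L novobiocin, and shake it at 42°C for 20–24 hours.
2. Move 1 mL of this pre-enrichment into 10 mL of tetrathionate broth, and 0.1 mL into 10 mL of Rappaport-Vassiliadis broth. Incubate both at 37°C for 20–24 hours.
3. Streak each broth onto XLT-4, and incubate the plates at 37°C for 24–48 hours.
4. Purify suspect colonies and test them for agglutination with Salmonella antiserum. Settle any doubtful reaction by PCR or mass spectrometry.
5. Call a swab positive if either broth gives a confirmed isolate, and write down which broth it came from.

There is a circumstance in which this procedure needs more. With southeastern US creek swabs cultured at these temperatures, both broths miss some Salmonella that grows when the pre-enrichment itself is streaked onto XLT-4. Accepting two negative broths as final can lose about a fifth of the positives or more, so a swab with that result calls for the additional plate.

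In the case you describe, however, every swab has a confirmed isolate from tetrathionate. The error consists of calling a positive swab negative, and you would have no negative swabs. The two unproductive Rappaport-Vassiliadis tubes take nothing away from isolates you have already identified. Since the veterinarian is asking only about presence, another route of recovery could not change any of her four answers.

Finish with the broths alone, and tell her that all four swabs contained Salmonella.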